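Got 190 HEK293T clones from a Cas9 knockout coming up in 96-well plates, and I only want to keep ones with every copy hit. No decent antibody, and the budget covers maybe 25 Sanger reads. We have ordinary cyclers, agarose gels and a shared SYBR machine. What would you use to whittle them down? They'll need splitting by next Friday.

I'd screen by PCR with one primer whose 3' end sits across the cut site, so it favours intact copies, and sequence the clones that lose the signal. The SYBR machine is best for this because HEK293T often carries three or more copies, and one surviving copy is easier to judge by Ct than by band brightness.

Order primers today. End the test primer 3 or 4 bases past the cut, which lies 3 bp upstream of the PAM, and aim for a 100 to 200 bp product. Also order a control pair a few kb away and a flanking pair giving 500 to 700 bp for sequencing. Use non-proofreading Taq, since proofreading can remove the mismatch. Small indels can still prime, making true knockouts look unedited, so run a 58 to 68 °C gradient on parental DNA and, if possible, a known or synthetic 1 bp mutant at matched copy number. Take the highest temperature that still amplifies parental efficiently, and check that the mutant comes up late.

When you split, make a duplicate plate. Lyse near-confluent wells in 50 µl of 10 mM Tris pH 8, 0.5% Tween 20 and 0.2 mg/ml proteinase K for an hour at 56 °C, then 10 minutes at 95 °C. Use 1 µl of a 1:5 dilution per 10 µl reaction, with parental and water controls on every plate.

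After normalising to the control amplicon, one intact copy in three comes up only about 1.6 cycles later than parental. Keep clones at least 5 cycles late, and repeat any with a weak control. If few pass, take the next best.

Sequence about 20 plus the parental, saving the remaining reads for repeats, and analyse with ICE or DECODR. Keep three or more with only frameshifts, as in-frame edits also pass the screen. Freeze the candidates while you wait.

Whether hotter annealing is enough varies between labs. If the mutant still amplifies well, try a gel assay on diluted flanking product in magnesium-free buffer, adding 0.75 to 1.2 mM MgCl₂ in small steps. Low magnesium can suppress mismatched priming, but the window is narrow, so check that parental reliably amplifies while the mutant stays blank.

If the machine is booked, multiplex the test and control pairs at distinguishable sizes for about 30 cycles and use a 2% gel. If a restriction site spans the cut, looking for completely undigested flanking product needs even less optimising.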